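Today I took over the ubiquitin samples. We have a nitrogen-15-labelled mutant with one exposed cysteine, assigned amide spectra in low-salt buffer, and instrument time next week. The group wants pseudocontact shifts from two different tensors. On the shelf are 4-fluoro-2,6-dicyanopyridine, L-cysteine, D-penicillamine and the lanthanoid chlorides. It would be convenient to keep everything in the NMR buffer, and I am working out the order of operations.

I will have to give up that convenience. The binding site forms when an aminothiol condenses onto each of the two nitriles, and finishing promptly takes **300 mM NaCl as well as 0.5 M aminothiol**. Borrowing millimolar conditions from similar ligations would waste the week. With 10 mM cysteine, I could expect nothing overnight in salt-free buffer and a half-built tag in salty buffer. Rates for aminothiols without a charged carboxylate would mislead me too, since those react more easily.

On the first day, I will reduce the ubiquitin, clear the reductant, and mix 50 µM protein with 250 µM fluorinated reagent. That sits overnight at pH 7.5 and 25 °C.

Next morning, I will exchange it into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl, and split it. One portion gets cysteine and the other penicillamine, each at 0.5 M final. Both mixtures must still contain 300 mM NaCl after dilution, along with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, which guards against cystine precipitation. I will adjust to pH 7.5 and incubate for 30 minutes at 25 °C.

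Then I need intact masses. My targets are 127 + 2 × 104 = 335 Da extra for cysteine and 127 + 2 × 132 = 391 Da for penicillamine. A shortfall sends me first to my salt and aminothiol calculations, ahead of oxidation or timing. The salt effect is not well quantified across proteins, so any gentler recipe would need my own time courses varying both ingredients.

Only finished products go into NMR buffer. For concentrations at 280 nm, I will raise the extinction coefficient by 6850 M⁻¹ cm⁻¹ for the cysteine tag and 5400 for the penicillamine tag. Finally, I will stop titrating near 0.6 lanthanoid ions per tag to avoid broadening and precipitation.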